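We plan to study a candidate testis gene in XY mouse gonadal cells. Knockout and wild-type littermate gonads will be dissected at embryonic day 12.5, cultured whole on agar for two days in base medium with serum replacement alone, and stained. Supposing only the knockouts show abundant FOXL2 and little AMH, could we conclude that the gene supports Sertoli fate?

You are judging cell fate after culture, so ask whether the culture could have chosen it. A signal supplied to create precursors may go on biasing them after its removal. That is the suspected reason why XY stem cells look ovarian after induction with the WNT activator CHIR99021, and why making Sertoli-like cells from them calls for 20 μM IWR1 on day 4, with BMP4 retained.

But such carry-over needs an earlier exposure, and your gonads have none. Their precursors form in the embryo, and you add no WNT activator. Culture them as planned, without IWR1, and compare stage-matched gonads from several litters. A consistent difference would support your conclusion.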